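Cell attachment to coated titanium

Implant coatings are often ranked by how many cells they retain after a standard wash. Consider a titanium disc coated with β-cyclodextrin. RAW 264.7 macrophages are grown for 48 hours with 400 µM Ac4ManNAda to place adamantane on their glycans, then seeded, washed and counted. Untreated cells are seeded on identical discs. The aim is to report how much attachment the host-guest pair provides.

Subtracting the untreated count can overestimate that attachment, because adamantane labeling activates these cells. With no cyclodextrin present, this treatment increases CD11b and adhesion to ordinary dishes, and brings CD86 and F-actin close to lipopolysaccharide (LPS) levels. It induces no nitric oxide, so a Griess assay misses the change.

Begin away from the coating. Treat cells with vehicle, Ac4ManNAda, amantadine or adamantanecarboxylic acid (up to 800 µM), ManNAc (2 mM), Ac4ManNAc (400 µM), or LPS (100 ng/mL, 24 hours). Divide each group's CD11b, CD86 and phalloidin fluorescence by the vehicle value. Expect partial activation from the soluble tags and none from ManNAc, a pattern that implicates adamantane.

Then calculate two quantities from the fraction of cells retained:

Recognition = labeled cells on coated discs − labeled cells on bare discs.

Activation = labeled cells on bare discs − unlabeled cells on bare discs.

Preblocking the coating with amantadine should remove much of the first. Evidence for activation is limited to one cell line and leaves acetylation and endotoxin unexamined, so keep the Ac4ManNAc group and assay the stock for endotoxin.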